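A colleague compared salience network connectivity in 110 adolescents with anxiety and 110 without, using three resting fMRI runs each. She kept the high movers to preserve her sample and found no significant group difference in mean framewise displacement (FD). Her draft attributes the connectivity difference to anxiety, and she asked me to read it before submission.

Most people would run that same test on mean FD, but it speaks only to average displacement. Anxious teenagers could move more abruptly, or at different frequencies, without moving more overall, and those properties can also relate to connectivity.

I suggested building a table with one row per adolescent, averaged over runs. Its columns should hold FD's mean, median, standard deviation, skewness and log maximum, the shape and log scale of a gamma fit, two wavelet measures of frequency balance, and the three Hurst estimates from wfbmesti. She should standardize it, obtain principal components, verify the loadings in split halves, and compare groups on both columns and components.

About five scores then enter her model as covariates. To settle the count, she should regress them from connectivity and increase it until a permutation test of partial least squares no longer links the table to the residuals.

Her paper should show both adjustments side by side. If the difference holds, she can call it robust to measured motion, although respiration and global signal remain open explanations.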